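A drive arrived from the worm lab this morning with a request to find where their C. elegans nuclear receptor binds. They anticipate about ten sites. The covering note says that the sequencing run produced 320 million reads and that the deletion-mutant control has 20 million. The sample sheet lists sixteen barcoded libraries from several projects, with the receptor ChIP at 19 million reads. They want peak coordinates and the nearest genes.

Seeing 320 million beside 20 million, for a protein with so few sites, makes me check what is being compared. If the ChIP itself were ten or more times deeper than the mutant, I would worry about MACS2 losing peaks as it scaled, and I would call several random subsets near the control's size.

But 320 million describes the entire run. The receptor's share is 19 million, practically equal to its control. That leaves no depth gap to repair, and cutting the ChIP further could only make faint binding harder to detect.

So this is a routine job. I'll align and filter the two libraries alike, check fragment length and relative strand correlation, and give both to MACS2 in full, with `-g ce -q 0.05`. Then I'll examine each peak against the mutant track and annotate the neighboring genes. A short table would fit the biology. When I send it, I'll point out that it rests on one preparation and ask for ChIP-qPCR on fresh wild-type and mutant worms.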